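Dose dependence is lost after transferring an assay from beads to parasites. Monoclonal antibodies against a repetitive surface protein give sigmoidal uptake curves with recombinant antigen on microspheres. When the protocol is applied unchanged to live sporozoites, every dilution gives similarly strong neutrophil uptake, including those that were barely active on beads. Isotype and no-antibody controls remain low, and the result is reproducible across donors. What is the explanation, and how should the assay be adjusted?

The most likely explanation is that the whole dilution series is saturating on sporozoites. Potent antibodies against circumsporozoite protein can drive strong uptake at low ng/mL concentrations, well below the point where bead activity disappears. The dense, repetitive native coat may capture antibody and cluster Fc receptors better than protein coupled to beads, although this mechanism is unproven. Low controls and agreement across donors indicate that the response is real and the range is simply too high.

Extend the titration downward first. Put the top concentration near the point where bead activity disappears, then run six to eight fivefold dilutions, until uptake meets the isotype baseline. A reasonable start is 125, 25, 5, 1, 0.2 and 0.04 ng/mL, shifted as needed, since the midpoint is uncertain and weaker antibodies may need more. Check viability at the top dose without neutrophils, because high doses, especially in the µg/mL range, can kill sporozoites directly and confound uptake. Use carrier protein, low-binding plastic and fresh tips at each step, because adsorption and carryover matter at these concentrations. Once the transition is located, cover it with 10 to 12 threefold dilutions and fit a four-parameter curve.

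The readout may also be reaching a ceiling, either because nearly all parasites have been consumed or because nearly all neutrophils are positive. Compare 5, 15 and 30 minutes at a high and an intermediate dose, and choose a time when uptake is still rising. Count the remaining free parasites, and record fluorescence per cell as well as the percentage of positive cells. Keep parasite number and volume fixed, since antibody depletion can shift the apparent EC50 at low doses.

A less likely contributor is antibody-dependent attachment being scored as ingestion, which an isotype control would not reveal. Check with a cytochalasin D control, or stain external parasites without permeabilization using an antibody to a noncompeting epitope. If much of the signal is external, score only internalized parasites.

If uptake remains high even at pg/mL concentrations, remake the dilutions and check for carryover. Where parasites are too scarce for full curves, compare antibodies at two or three subsaturating doses against a common reference. Beads remain useful for screening and broad ranking, but their EC50 values and smaller differences between antibodies may not transfer to parasites.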